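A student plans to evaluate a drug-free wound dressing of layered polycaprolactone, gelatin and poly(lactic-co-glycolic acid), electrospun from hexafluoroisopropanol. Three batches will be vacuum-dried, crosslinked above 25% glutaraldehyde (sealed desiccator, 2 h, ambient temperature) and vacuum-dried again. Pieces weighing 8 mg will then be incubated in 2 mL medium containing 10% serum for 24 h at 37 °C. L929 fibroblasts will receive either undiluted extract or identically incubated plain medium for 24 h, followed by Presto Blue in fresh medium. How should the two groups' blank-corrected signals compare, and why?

The main thing to weigh is residual glutaraldehyde, since the mats are neither washed nor quenched. Your extraction uses 4 mg of dressing per mL, so a leachable residue of 0.1% by weight would give 4 µg/mL. As a rough estimate, substantial toxicity in serum-containing medium needs around ten or more µg/mL, or several tenths of a percent of the mat's weight. That is possible with poor drying, but unlikely after a short vapour exposure followed by vacuum drying of thin, porous fibres. Much of the retained aldehyde will be bound to gelatin, and any that escapes has 24 hours to react with serum proteins and amino acids before meeting cells. The cells never touch the aldehyde groups on the mat itself.

Hexafluoroisopropanol can also linger in gelatin, but even 1% remaining after two dryings would give only about 0.24 mM, below the roughly millimolar levels likely to harm cells. Acid from PLGA is a smaller concern still, because little hydrolyses in a day and the medium is buffered.

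You should therefore expect similar blank-corrected signals, with the extract group at roughly 90–100% of control. The polyesters release very little in this time, and any dissolved gelatin is benign and adds little to medium already containing 10% serum. Both media have aged equally, and reading in fresh medium largely removes direct interference with the dye. Similar numbers of active cells should reduce similar amounts of resazurin, indicating no appreciable extract cytotoxicity at this extraction ratio.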